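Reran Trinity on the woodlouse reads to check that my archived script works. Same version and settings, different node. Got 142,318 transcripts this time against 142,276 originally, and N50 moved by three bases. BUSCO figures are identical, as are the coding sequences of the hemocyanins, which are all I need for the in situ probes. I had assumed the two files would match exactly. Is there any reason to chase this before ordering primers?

No, go ahead and order the primers. Trinity is not fully deterministic: multithreaded steps can process reads and k-mers in a different order, so a few ties and marginal isoforms resolve differently even with the same version and settings. A difference of 42 transcripts is about 0.03%, and with identical BUSCO figures and hemocyanin coding sequences, your script has passed its test.

Transcript identifiers can change between runs, so archive the original FASTA with the script and record the actual probe target sequences alongside their names.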